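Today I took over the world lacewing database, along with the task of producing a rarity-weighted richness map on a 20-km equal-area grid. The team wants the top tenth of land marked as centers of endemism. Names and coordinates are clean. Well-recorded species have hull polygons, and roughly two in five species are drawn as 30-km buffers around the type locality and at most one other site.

A quick run with 1/A would promote field stations and old expedition camps to centers of endemism. For a barely collected lacewing, the mapped area A is probably much too small, and all the resulting weight lands where the specimen was caught.

Dropping those species would throw away real endemics too, so I'll use w = 1/(A + 60,000 km²) throughout. The constant has to dwarf the buffers because the unseen ranges may do so. Rarity will still count, with a one-site species worth about 17 species that each span a million km².

Since that constant rests on map inspection alone, I'll lay out panels for 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km², each showing the top tenth of summed weights. Working upward, I'll stop at the first panel where the lone buffer-shaped islands have largely gone and the well-attested small centers still show. Then I'll set it beside a smoothed map of record density, and tell the team which centers track collecting effort or hinge on my choice.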